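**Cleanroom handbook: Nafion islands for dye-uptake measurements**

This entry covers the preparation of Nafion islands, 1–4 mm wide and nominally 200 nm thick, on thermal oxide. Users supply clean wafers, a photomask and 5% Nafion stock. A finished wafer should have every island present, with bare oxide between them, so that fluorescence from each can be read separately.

1. **Pattern 15–20 µm of AZ 4620.** This is the choice that matters most, because deep wells help separate the islands during evaporation. Do not assume 2 µm is enough. Liquid depth is approximately dry thickness over solids volume fraction, here 200 nm/0.003, or nearly 70 µm. Low walls remain flooded, inviting a continuous film that rips.
2. Mix stock and isopropanol 1:5. The resulting 0.83% dispersion has been usable on thick resist, although alcohol can attack resist.
3. Spin at 750–1000 rpm for 3–10 seconds to spread it. Expect roughly 60–420 nm once dry.
4. Bake in the convection oven at 120 °C for 20 minutes to promote bonding.
5. Establish remover, soak time and agitation on a coupon carrying your smallest islands, because baking can make resist harder to strip.
6. Profile island centres and edges, since wells can retain extra liquid, and tally absent or joined islands. Correct thickness through dilution or speed. If walls are bridged, reduce the deposit first.
7. Lift off the wafer only after the coupon passes. The recipe comes from a single laboratory's experience at millimetre scale and above, and the minimum resist height is unknown.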